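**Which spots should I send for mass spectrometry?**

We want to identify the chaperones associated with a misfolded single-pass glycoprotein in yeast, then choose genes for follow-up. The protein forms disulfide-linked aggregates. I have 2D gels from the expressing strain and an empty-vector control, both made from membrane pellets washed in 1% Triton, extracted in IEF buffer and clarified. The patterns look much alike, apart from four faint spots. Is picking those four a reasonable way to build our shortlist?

People usually wash with Triton and pick whichever spots differ, but that wash can keep the relevant material off the gel. It can enlarge membrane-anchored aggregates until they resist IEF buffer. Your glycoprotein, and any partners trapped with it, may have been removed during clarification.

Check before choosing spots, since the evidence covers few proteins. Split fresh membranes prepared without detergent, give half your current wash, and leave half unwashed. Extract each directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Centrifuge for 45 minutes at 16,000 × g and 20°C. Boil the pellets in 4% SDS with DTT, then immunoblot equal shares of every fraction. Divide each supernatant signal by the corresponding supernatant-plus-pellet total to get recovery.

If the unwashed material dissolves well, rerun both strains that way and build your shortlist from those gels. Avoid 1 M salt washes too, as they may remove large chaperones. Confirm by blotting that the target focuses, and remember that immobilized gradients can miss very basic partners.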